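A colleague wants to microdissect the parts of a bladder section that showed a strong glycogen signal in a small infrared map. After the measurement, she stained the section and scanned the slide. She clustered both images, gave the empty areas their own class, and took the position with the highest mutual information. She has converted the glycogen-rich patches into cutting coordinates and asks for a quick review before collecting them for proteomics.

These images arise from two different views of one section, with infrared recording chemistry and the scan recording dye uptake. Their tissue clusters therefore agree only loosely, even at the correct position. Mutual information (MI) rewards any predictable pairing, including a tissue cluster over bare slide, so a window straddling the section's edge can beat the true one. Her separate background class does not prevent this, and she should redo the placement before cutting.

She should make sure the infrared background comes from raw integrated absorbance, as scattering correction disguises empty pixels. At each position, she should count the fraction m of pixels that are empty in only one image and the fraction b that are empty in both. She should then maximize restricted mutual information, in bits:

RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b).

She can start at α = 0.25, taking the last term as zero if b = 0. Tissue over background now carries a cost, while tissue pairings remain free. I would approve the coordinates once internal structures overlap, m is small, and the location holds under other cluster counts and α from 0.2 to 0.4.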